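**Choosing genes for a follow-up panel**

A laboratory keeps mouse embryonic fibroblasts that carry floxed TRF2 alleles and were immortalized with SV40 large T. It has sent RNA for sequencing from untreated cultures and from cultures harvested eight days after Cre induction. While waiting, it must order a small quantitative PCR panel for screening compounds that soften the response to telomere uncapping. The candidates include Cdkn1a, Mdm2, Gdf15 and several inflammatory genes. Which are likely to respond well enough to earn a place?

Give Cdkn1a a place, and include Mdm2 and Gdf15 beside it. Expect Cdkn1a to rise clearly, possibly as one of the strongest responders. Mdm2 should also rise, though by a less certain amount.

Dropping these genes because large T inhibits p53 could cost the screen its best readout. Large T binds the protein but leaves the gene intact. Days of signaling from many uncapped chromosome ends probably activate more p53 than it can restrain, and such cultures can induce p53 targets and stop dividing.

The evidence is narrow, so validate the panel before screening:

1. Check that the line has no known Trp53 defect.
2. Confirm that TRF2 and RAP1 proteins decline, and plate a colony assay to reveal escaping cells that could dilute the signal.
3. Measure each candidate against undeleted controls to establish its usable range.
4. When sequencing returns, test the ranked genes for Hallmark p53 and senescence enrichment.

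Keep several targets in the final panel, because Cdkn1a can also rise without p53. If the screen later switches to brief or mild damage, validate it again.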